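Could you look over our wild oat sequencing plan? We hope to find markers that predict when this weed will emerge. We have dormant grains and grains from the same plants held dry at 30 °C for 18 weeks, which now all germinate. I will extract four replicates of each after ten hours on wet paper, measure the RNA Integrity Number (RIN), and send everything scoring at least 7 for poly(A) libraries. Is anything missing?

The customary cutoff of 7 treats low scores as extraction accidents, but here it could reject your entire stored group. Months of warm, dry afterripening can cost about two RIN units even when every grain germinates. Soaking a little longer is unlikely to recover them. That figure comes from limited evidence in red rice, so measure your own gap.

1. Extract a few samples from both lots together. If dormant grains score 8 to 9, be ready for 6 to 7 in the others.
2. Treat a consistent drop with sound controls as a consequence of storage. Investigate your technique if controls fall too, replicates scatter, or scores sink well under 6.
3. Arrange acceptance of scores around 6, and prepare all libraries with one tolerant method, such as ribosomal RNA depletion.
4. Avoid simply regressing out RIN, because it is confounded with dormancy. Add grains incubated too cold to germinate as a second low-RIN comparison, then examine detected gene counts, the most abundant transcripts and clustering.
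5. Choose markers cautiously. Raised fermentation or respiration transcripts might reflect recovery from storage and say little about emergence.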